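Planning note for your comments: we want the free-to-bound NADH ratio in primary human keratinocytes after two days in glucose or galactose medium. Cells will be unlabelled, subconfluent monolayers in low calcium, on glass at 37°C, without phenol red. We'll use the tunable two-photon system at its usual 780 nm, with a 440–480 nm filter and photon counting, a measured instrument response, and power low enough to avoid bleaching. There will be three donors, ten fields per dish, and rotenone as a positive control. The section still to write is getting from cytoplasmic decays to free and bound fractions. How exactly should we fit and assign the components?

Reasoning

The usual fit assigns a component near 0.4 ns to free NADH and one near 2 to 3 ns to bound NADH. That requires the cytoplasmic photons to come mostly from the reduced coenzyme. The filter rejects collagen second harmonic light and most flavin emission, and cultured keratinocytes without melanocytes should retain little melanin. NADPH is inseparable here, so the result is properly called NAD(P)H.

Keratin is harder to dismiss. Even undifferentiated cells in low calcium contain abundant keratins 5 and 14, and keratin fluorescence overlaps this window with a nanosecond decay. At 780 nm, NADH excitation is well below its maximum, making such background more consequential. A two-component fit would probably count much of it as bound NADH while still fitting well. Rotenone would still shorten the mean lifetime, so that control would pass. If galactose changes keratin content or merely the size of the NADH pool, the apparent ratio could move without any change in binding.

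This is a credible bias of uncertain size, and an unconstrained third exponential is unlikely to resolve it. Two precautions follow. Retune to about 740 nm to favour NADH, and estimate the background in each medium from sister dishes maximally oxidised with FCCP. That residual includes surviving NAD(P)H, so it gives an upper bound.

Then pool cytoplasmic photons per cell, aiming for at least 10,000, and fit two exponentials plus an offset by Poisson maximum likelihood, including the measured instrument response and incomplete decay. Constrain the short lifetime to 0.3 to 0.5 ns and let the long one float. Repeat with the residual decay included as a fixed term. Report the short-to-long amplitude ratio, with donor as the replicate, and interpret a difference as a change in free-to-bound NAD(P)H only if it survives both fits.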